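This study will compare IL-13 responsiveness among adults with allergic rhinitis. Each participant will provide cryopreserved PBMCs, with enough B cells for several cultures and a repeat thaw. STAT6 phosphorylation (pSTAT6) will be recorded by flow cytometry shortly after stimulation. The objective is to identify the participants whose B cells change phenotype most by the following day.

The obvious analysis would sort participants by pSTAT6 and call the highest strong responders. That could misclassify some, because cells from an occasional donor phosphorylate STAT6 well yet fail to induce CD23. The primary-cell evidence is limited, and the mismatch is not established in allergic donors, so we will test for it in this cohort.

Negatively selected B cells will be cultured with and without 20 ng/mL IL-13. We will measure pSTAT6 in an aliquot at 30 minutes and stain for viability, CD19 and CD23 after one day. Induction will be the CD23-positive percentage of live B cells in the treated culture minus that in the untreated culture of the same age. Fresh cells will not serve as the baseline, since their CD23 is variable and drops quickly without stimulation.

Induction will be plotted against pSTAT6 for every participant, as a subset could miss uncommon cases. Discordant samples will be retested. If the measures agree, pSTAT6 will be accepted as a proxy in this cohort. If disagreement recurs in viable cells, CD23 induction will be the primary outcome.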